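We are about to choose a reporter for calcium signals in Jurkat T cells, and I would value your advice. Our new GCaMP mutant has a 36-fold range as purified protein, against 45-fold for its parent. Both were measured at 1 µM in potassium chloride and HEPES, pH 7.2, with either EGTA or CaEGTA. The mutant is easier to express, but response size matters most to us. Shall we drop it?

Hold on to the mutant and repeat the comparison in 1 mM free Mg²⁺. Your recipe leaves out this cytosolic ion, which can make calcium-free GCaMP several times brighter with no change at saturation. Even point mutants differ enough in that respect to overturn your gap, or to widen it.

1. Prepare zero-calcium and saturating solutions with and without magnesium, calculating free concentrations with a chelator program. Keep protein and pH matched.

2. Judge the pair on R, the saturated signal divided by the zero-calcium signal, in magnesium. Try 0.5 and 2 mM too.

3. Titrate calcium in magnesium to obtain Kd and the Hill coefficient n. From resting calcium c, compute θ = cⁿ/(Kdⁿ + cⁿ), then compare maximum ΔF/F₀ = R/[1 + (R − 1)θ] − 1.

4. Make sure the winner is bright enough when saturated.

5. Test both in Jurkat cells with anti-CD3 and ionomycin, watching for clipped peaks.

Let that last test decide, because the supporting evidence covers few sensors and gains vary between cell types.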